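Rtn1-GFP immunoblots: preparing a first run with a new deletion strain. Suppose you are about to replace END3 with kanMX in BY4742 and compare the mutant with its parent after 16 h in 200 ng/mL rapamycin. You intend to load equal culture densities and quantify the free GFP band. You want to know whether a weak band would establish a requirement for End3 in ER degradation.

Cleavage reports ER-phagy only in living cells, and 16 h of rapamycin leaves newly constructed end3Δ too damaged to assay. A healthy library strain is no reassurance, though that mismatch has been seen in just one, without quantification. Before blotting, count dead cells in two new isolates at 3 and 16 h. If they survive, blot. If they die, disregard weak bands and test an earlier step. Give an End3/Pan1 double-degron strain 250 μM auxin for 90 min, add rapamycin, and score Atg40-Atg11 colocalization at 3 h alongside vehicle, pre-rapamycin and auxin-treated wild-type controls.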